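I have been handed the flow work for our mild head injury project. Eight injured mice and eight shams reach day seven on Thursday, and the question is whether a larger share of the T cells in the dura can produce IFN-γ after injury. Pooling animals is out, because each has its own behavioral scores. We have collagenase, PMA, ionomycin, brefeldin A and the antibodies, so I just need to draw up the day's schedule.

My instinct is to make suspensions first, but dissociated dural cells reportedly survive stimulation much less well, and a single dura leaves me little margin. Losing cells would make every mouse's percentage shakier.

So I will put each dura, still in one piece, into medium with PMA, ionomycin and brefeldin A for four hours at 37°C. The 30-minute collagenase D and DNase I digest comes afterwards, followed by staining.

That advantage has not been quantified. On Monday I will run spare duras both ways and count the live T cells.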